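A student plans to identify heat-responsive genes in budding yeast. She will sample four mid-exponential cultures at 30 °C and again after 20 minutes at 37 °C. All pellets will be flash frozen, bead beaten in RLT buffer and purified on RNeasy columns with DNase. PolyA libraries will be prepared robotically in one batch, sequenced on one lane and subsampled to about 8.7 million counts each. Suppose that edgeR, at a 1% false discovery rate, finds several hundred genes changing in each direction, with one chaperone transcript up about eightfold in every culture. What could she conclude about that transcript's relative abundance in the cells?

The step I would look at hardest is the oligo(dT) capture, because it selects on tail length as well as removing ribosomal RNA. Yeast tails are short, and a freshly induced chaperone message will tend to have a longer tail than the older copies present at 30 °C, so it may be recovered more efficiently. To explain the whole result, though, its recovery would have to improve eightfold relative to other messages. Most yeast mRNAs carry enough adenosines to bind, so a modest shift in the estimate is much more plausible.

Harvesting can itself act as a stimulus, since pelleted cells run short of glucose and oxygen. However, a brief spin followed by flash freezing leaves little time for transcription, and both sets receive the same treatment. Bead beating warms the sample, but by then the guanidinium in RLT is denaturing both polymerases and RNases, so it cannot provoke a heat response. The columns mainly lose RNAs below about 200 nucleotides, far shorter than a chaperone message.

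Heat also changes the composition of the mRNA pool, notably by lowering abundant ribosomal protein transcripts, which raises everything else's share of the reads. For that alone to give eightfold, the pool would have to shrink to an eighth of its size, which is unrealistic for this mild shift. With changes in both directions and thousands of genes comparatively steady, edgeR's usual TMM normalisation should cope well.

She could conclude that the transcript is reproducibly heat responsive, and roughly eight times as abundant relative to the cells' typical polyadenylated mRNA after 20 minutes at 37 °C. That is just the behaviour expected of a heat-inducible chaperone. The figure is a population average, and does not by itself give copies per cell or distinguish faster synthesis from slower decay.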